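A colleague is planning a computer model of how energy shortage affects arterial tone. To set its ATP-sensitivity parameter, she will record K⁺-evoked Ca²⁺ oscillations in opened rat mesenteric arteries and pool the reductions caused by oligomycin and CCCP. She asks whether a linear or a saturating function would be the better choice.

Either function could encode the wrong cause. Oligomycin dampens these oscillations at least partly through reactive oxygen species (ROS), mimicking CCCP by another mechanism. Results aren't uniform across labs, so she should check her vessels first.

She should compare vehicle and each inhibitor with and without 10 µM MitoTEMPO, a mitochondrial antioxidant, and measure total ROS. Suppression relieved beyond MitoTEMPO's own effect doesn't belong in the ATP parameter, and the remainder isn't automatically due to ATP. Keep the drugs separate, and measure ATP wherever suppression remains before fitting anything.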